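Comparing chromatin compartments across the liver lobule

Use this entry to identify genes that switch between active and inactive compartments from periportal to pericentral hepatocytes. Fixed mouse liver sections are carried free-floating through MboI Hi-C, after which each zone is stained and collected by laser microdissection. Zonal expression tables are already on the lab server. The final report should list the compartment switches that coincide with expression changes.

Compartment calls depend on contacts captured at cut DNA ends, and MboI cuts poorly in sections above about 10 µm.

1. Fix in 1% paraformaldehyde for 4 h at 17°C, because fixation supplies the handling strength.
2. Cut at 8–10 µm, because sturdier 50–100 µm sections sacrifice digestion.
3. Permeabilize in 1.2% SDS at 65°C for 1 h, which these sections tolerate, then quench with Triton X-100.
4. Compare MboI digests across thicknesses on a gel, because the cutoff has limited support. Micrococcal nuclease digests thicker sections and would falsely reassure you.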